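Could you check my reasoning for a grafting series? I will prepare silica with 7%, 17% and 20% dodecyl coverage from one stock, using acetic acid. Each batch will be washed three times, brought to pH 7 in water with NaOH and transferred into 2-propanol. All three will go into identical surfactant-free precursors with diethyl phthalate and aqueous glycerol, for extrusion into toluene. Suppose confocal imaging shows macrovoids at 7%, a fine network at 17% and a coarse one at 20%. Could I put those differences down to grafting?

Yes, you could. The thing I look for in a series like this is a difference in pH when the particles leave water. Silica grafted with acetic acid sits near pH 3 after three washes, and at 13% coverage, taking it to pH 8 makes the pores about ten times smaller. Comparing an adjusted batch with an unadjusted one would mix that effect with the effect of coverage. All of yours receive the same treatment and leave water at pH 7, so your comparison is fair.

Carry on with the design you have. Keep the particle loading, liquid composition and extrusion conditions the same, and make several fibers from each batch. Measure pores from the center outward, since the rim alone can make a coarse fiber look fine. Some aligned water cavities in the 17% sample would be normal, so do not count them as a failed preparation.

If the images come out as you suppose, report the differences as the effect of grafting level at pH 7, and take the 17% batch forward for fine pores.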